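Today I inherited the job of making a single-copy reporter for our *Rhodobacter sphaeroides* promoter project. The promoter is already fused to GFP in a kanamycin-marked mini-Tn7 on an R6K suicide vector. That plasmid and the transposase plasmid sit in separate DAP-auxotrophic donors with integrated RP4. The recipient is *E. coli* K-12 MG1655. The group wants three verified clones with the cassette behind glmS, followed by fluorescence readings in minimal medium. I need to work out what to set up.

Most people would simply mix the two donors with the recipient and select, so I should check whether that is enough. It can fail when the cells receiving Tn7 are wild-type *R. sphaeroides*. For that host I would include a conjugal helper strain and consider expressing tnsABCD in advance from a curable plasmid.

Here, though, *Rhodobacter* only supplied the promoter. The recipient is MG1655, which accepts RP4 transfer readily and supports efficient Tn7 insertion. It also lacks pir, so the R6K vector cannot replicate in it. An ordinary triparental mating should give me plenty of clones, and I will go ahead with that.

1. I will grow each donor with DAP and its antibiotic, and grow MG1655 in plain LB.
2. I will wash away the antibiotics, match the densities, and mix equal volumes of the three strains. A recipient-only sample and a donor-only mixture will serve as controls.
3. I will pellet the cells gently, spot them on antibiotic-free LB agar with DAP, and leave them for about four hours at 30°C.
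4. I will resuspend each spot in 1 mL and spread dilutions on kanamycin agar without DAP, which excludes the donors. Plates with neither additive will give the viable recipient count.
5. I will calculate frequency as resistant CFU divided by total recipient CFU, after correcting both for dilution.
6. I will restreak six colonies, test the glmS junction by PCR, and check that the vector backbone marker is absent.
7. I will freeze three confirmed clones and measure their fluorescence and growth beside the untagged parent in our minimal medium.

If the clones are dim despite correct junctions, I will look at whether this promoter functions in *E. coli*. Nothing about this recipient calls for a fourth strain or another round of construction.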